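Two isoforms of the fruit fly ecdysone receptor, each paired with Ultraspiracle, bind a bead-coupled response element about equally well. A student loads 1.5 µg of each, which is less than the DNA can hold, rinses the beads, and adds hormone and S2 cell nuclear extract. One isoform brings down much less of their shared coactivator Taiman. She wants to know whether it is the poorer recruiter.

**Does the faint band settle it?**

No. Extra receptor can lower coactivator recovery, and isoforms with similar DNA binding can have optima several-fold apart.

**Don't spare DNA and rinsing exclude overloading?**

No. Recovery can decline despite both precautions. How often this happens is uncertain, so she must test it.

**What should she do?**

She should run the whole pulldown with doubling amounts of each isoform, roughly 0.06 to 4 µg, plus a receptor-free control. She should then compare isoforms using each one's lowest input that gives near-maximal Taiman above that control.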